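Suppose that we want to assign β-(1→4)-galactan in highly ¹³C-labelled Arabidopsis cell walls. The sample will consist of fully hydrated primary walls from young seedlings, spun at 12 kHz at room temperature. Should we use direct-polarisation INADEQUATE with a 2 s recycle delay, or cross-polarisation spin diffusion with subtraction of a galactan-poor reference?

The first choice relies on the target being in motion. Where a matrix holds chains still in assorted conformations, their lines spread and merge with those of their neighbours. This happens to galactan in pine compression wood, whose shifts must be recovered from spin-diffusion slices by subtracting opposite wood.

That difficulty requires restrained chains, however, and this sample consists of hydrated primary walls. Here galactan is a flexible pectic side chain. Its motion narrows the lines and speeds carbon relaxation, so rapid recycling favours it over cellulose. The same motion weakens cross polarisation.

We therefore choose direct-polarisation INADEQUATE at 2 s, and follow the bonded pairs from C1, near 105 ppm, through to C6.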